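Weak output from yeast's ADH2 promoter can look like a faulty construct. Yet this gene switch works well in ethanol-grown cells, and poorly in minimal-medium cells that have just exhausted glucose, possibly because their protein synthesis is restricted.

Similarly, a steroid can seem useless at stimulating division of rat insulin-producing cells if they first spend a week without serum, although earlier dosing works. The cause is unknown. Both tests inherit the effects of an earlier period.

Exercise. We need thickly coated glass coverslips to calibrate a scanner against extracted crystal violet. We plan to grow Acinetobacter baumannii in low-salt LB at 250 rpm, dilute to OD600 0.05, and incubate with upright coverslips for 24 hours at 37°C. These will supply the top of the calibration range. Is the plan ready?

Solution. The plan counts its cells but takes their condition for granted, although states acquired during growth persist after transfer. The shaken flask is our counterpart of the glucose phase or the week's delay. It will give a lighter top standard, leaving the scanner unchecked on heavy films.

Change that step first. At the same starting OD, A. baumannii deposits much more biofilm on glass from a static starter than from a shaken one. Grow it motionless for about 24 hours at 37°C, mix, and dilute immediately to 0.05. Pilot three independent starters each way to measure the gain for your strain and confirm that the standards reach the range required.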